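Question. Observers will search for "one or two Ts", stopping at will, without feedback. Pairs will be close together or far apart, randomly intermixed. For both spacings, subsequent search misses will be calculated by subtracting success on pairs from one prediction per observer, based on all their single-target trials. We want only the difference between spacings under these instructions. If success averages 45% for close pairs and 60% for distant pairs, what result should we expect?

Model answer. Each score relies on a reference that the procedure might shift, which can create an effect by itself. Dividing by urine concentration, for instance, makes an unchanging metabolite signal seem to rise after a long drink. Here, promising a target encourages persistence until the first find, so the single-target prediction, and both scores, may well be raised.

To distort the comparison, however, the reference would have to move differently for the two spacings. Each observer supplies just one prediction, B, and it cancels: (B − 45) − (B − 60) = 15.

Expect the miss effect to be 15 percentage points larger for close pairs, whatever the baseline. Run the task as planned, and test the paired difference across observers.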